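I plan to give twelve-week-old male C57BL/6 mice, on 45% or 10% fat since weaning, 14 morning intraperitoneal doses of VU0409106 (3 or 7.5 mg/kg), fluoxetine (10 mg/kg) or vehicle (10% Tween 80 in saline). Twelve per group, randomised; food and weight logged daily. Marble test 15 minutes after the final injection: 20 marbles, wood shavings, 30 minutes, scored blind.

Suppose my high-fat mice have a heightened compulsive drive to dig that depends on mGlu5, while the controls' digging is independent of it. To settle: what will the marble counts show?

Let's start with what a buried marble records, which is bedding moved by an active mouse. Anything that slows the animal can lower the count, so we need to ask what each treatment does besides its intended job.

Could VU0409106 simply sedate them? We test near peak exposure, and dosing by body weight may expose obese mice somewhat more. But these are modest doses, and negative modulators of mGlu5 generally reduce digging before they appreciably impair movement. To explain a large fall, the slowing would have to be marked, and it would probably show in the lean mice too, especially at 7.5 mg/kg. Unchanged burying in those mice would argue against it. Recording distance travelled during the test would settle the point more directly than food intake can.

Next we have the Tween 80 and fourteen injections. That vehicle can irritate the peritoneum and dampen activity somewhat, but every group receives it, and it would have to nearly abolish digging to hide the effect. That is unlikely at this concentration.

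Then there are the shavings and marbles. With only 20 marbles, very loose bedding could push everyone towards the ceiling. C57BL/6 controls usually leave room for an increase over 30 minutes, so I would expect some compression of the highest scores at worst.

Under your supposition, we should see vehicle-treated high-fat mice bury more marbles than vehicle-treated low-fat mice. VU0409106 should bring the high-fat counts down towards the control level, probably more at 7.5 than at 3 mg/kg, while changing the low-fat counts little. Fluoxetine will probably reduce burying on both diets, since its action does not require the extra mGlu5-dependent drive. The result that supports your idea is that interaction between diet and VU0409106.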